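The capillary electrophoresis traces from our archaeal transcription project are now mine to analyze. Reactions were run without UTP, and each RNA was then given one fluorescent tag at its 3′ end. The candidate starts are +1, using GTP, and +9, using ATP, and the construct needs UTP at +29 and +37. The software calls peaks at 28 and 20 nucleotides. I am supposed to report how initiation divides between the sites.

I should get a γ-32P ATP reaction onto a gel before assigning the 28-nucleotide peak. The capillary reports size, and a 3′ tag says nothing about where a chain began. If +9 RNA leaks past +29, it halts at 37 − 9 = 28 nucleotides, right under the supposed +1 peak.

The γ label stays only on chains initiated with ATP, so its long-to-short ratio, r, measures that leak. I will match the original stocks, concentrations and incubation time, keep phosphatase out, and check for kinase labeling with inactive enzyme. A separate γ-GTP reaction can support +1 initiation, though it cannot give +1 the whole peak.

One dye per molecule simplifies my arithmetic, assuming equal tagging efficiency. With migration-corrected areas S for the short peak and L for the long one, +9 accounts for S(1 + r) and +1 for L − rS. The +1 fraction is (L − rS)/(L + S), as long as turnover is alike and hardly anything passes +37.

If I cannot get the 5′ ends identified, I will report only a range from zero to L/(L + S).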